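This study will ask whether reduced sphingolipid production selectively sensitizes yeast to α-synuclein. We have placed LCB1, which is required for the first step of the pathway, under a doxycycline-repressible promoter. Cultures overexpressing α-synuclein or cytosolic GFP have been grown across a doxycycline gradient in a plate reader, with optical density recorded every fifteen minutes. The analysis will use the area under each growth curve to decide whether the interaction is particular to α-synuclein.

The primary comparator will be GFP ending in Ste18's final nine residues, run alongside both existing constructs. Cytosolic GFP is insufficient because sphingolipid shortage can spare it while making an inert plasma membrane protein harmful.

We will match vector, promoter and abundance, and verify harmless plasma membrane localization without doxycycline. At doses that cytosolic GFP cultures tolerate, each construct's curve area will be divided by its untreated area. Similar declines for α-synuclein and anchored GFP will indicate a general defect. Only α-synuclein's additional decline will count as potentially specific.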